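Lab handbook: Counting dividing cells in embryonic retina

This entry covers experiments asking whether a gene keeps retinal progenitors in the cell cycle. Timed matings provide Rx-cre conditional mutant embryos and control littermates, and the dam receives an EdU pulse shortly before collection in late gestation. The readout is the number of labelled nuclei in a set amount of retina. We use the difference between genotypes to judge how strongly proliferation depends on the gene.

1. Mark the dorsal pole while each eye is still in the head, and label its tube left or right. You need both facts to recover the nasal side.

2. Stain oriented wholemounts for the targeted protein, adding a Cre reporter where available. Rx-cre deletion can be complete nasally and mosaic in other regions. This pattern has little documentation, so establish it at your embryonic age and never assume it for another driver. Outline regions by protein loss before viewing EdU, so that the outcome cannot guide your choice.

3. Section one eye along the nasotemporal axis, retaining levels close to the optic nerve head. This choice matters most. The customary dorsoventral cut bypasses nasal retina and includes unrecombined progenitors that keep dividing. If half the cells escape, expect roughly half of a cell-autonomous effect. Follow your map if it differs, and use any consistent plane if deletion is even.

4. Base the main result on fully deleted nasal fields, and list temporal fields apart. Match controls for region and distance from the nerve head, because proliferation varies with position.

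5. Flatten the fellow retina for totals. Sample a central and a peripheral field in each quadrant through the full tissue depth, then multiply average density by retinal area. Count rare populations in full. Save the quadrant figures, since the total blends deleted and intact tissue.

6. Score defined populations, because a general nuclear count can mask a selective change. Verify reduced proliferation with a second marker, such as phospho-histone H3.

7. Co-stain EdU-positive cells for the target, provided control progenitors express it at this age. Cells that stain have escaped deletion or still carry residual protein. Cells that do not stain show that DNA synthesis can continue without it.

8. Survey all four quadrants for secondary changes in other cell types, since indirect effects can extend beyond deleted patches.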